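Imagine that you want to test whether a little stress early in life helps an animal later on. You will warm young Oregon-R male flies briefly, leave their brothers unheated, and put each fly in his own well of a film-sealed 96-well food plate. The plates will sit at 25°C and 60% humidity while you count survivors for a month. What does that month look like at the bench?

You will be moving flies every two or three days. Once a week sounds sufficient, but Oregon-R males given new plates only weekly are less likely to reach four weeks. Your unheated baseline would then include deaths from housing, and you couldn't tell whether any benefit of heat meant slower aging or better tolerance of an old plate. Bigger wells won't rescue them. Perhaps the culprit is condensation, perhaps failing food, but fresh plates help regardless. So give both groups new plates every Monday, Wednesday and Friday.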